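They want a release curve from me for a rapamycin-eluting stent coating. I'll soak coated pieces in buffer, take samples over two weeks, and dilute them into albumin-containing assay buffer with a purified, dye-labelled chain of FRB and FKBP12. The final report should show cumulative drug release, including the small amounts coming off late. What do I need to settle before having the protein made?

Those late points depend on small fluorescence changes, so I need all the fold response I can get. Adding a second dye in the linker is tempting from antibody work, but it lowers the response of this pair. With one N-terminal dye, leading with FRB beats leading with FKBP12. Even then, ATTO520 gives me only about 1.5-fold brightening. I'll convert sample-to-solvent ratios to concentrations using matched standards, then total the release, allowing for dilution and sample removal. My request will specify one N-terminal ATTO520, FRB first and nothing attached to the linker.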